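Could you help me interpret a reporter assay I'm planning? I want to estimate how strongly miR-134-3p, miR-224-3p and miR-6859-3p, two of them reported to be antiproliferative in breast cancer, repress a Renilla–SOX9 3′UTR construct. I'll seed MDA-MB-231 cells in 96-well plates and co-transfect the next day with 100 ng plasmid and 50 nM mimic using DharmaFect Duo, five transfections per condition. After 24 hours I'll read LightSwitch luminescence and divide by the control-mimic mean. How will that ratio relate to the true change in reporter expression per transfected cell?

The ratio should be a good approximation of the change in reporter expression per transfected cell. A value of 0.5 can be read as roughly 50% repression at that dose and time.

LightSwitch measures total Renilla activity in the well, so your ratio is the change per cell multiplied by any change in the number of expressing cells. With two reportedly antiproliferative mimics, it is natural to wonder about that second term, but 24 hours gives it little room to grow. The mimic must enter the cells, load into Argonaute and repress its targets, and the existing proteins must then decay before division slows. Growth effects therefore usually become substantial at 48 to 72 hours. The reporter responds sooner because it is being made from scratch with the mimic already present.

As a rough estimate, suppose MDA-MB-231 cells double every 30 hours and a mimic cuts their growth rate by a third for the final 12 hours. Those wells would have about 9% fewer cells, turning a true ratio of 0.50 into about 0.46. The plasmid also does not replicate in these cells, so division mostly shares out existing templates, and slightly less division need not cost a proportional amount of light. Mimicking twofold repression would take something like losing half the transfected cells within a day, which is far beyond ordinary growth inhibition. Toxicity from the lipid and the nucleic acid load is shared with the control mimic and largely divides out.

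Subtract the background from untransfected wells, divide by the control-mimic mean on the same plate, and report one minus that ratio as the fractional repression. Give a confidence interval that includes variation in both sets of five transfections. Differences of around 10% will be hard to distinguish from well-to-well scatter, while substantial drops will reflect lower reporter expression.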